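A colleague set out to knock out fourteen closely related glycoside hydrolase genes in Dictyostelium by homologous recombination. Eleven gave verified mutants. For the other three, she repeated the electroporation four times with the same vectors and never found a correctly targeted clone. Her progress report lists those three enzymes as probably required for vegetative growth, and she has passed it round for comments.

The three should read "Undetermined (no targeted clones recovered)" and stay out of any essential count. An inefficient vector or stubborn locus would spoil every repeat alike. In a redundant family, where few genes are essential, such failures can easily outnumber lethal knockouts. She should estimate her failure rate on known dispensable Dictyostelium genes and multiply by fourteen to see how many blanks to expect anyway. She should then look for verified mutants elsewhere and test unresolved genes conditionally, claiming essentiality only if confirmed inactivation stops the cells proliferating.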